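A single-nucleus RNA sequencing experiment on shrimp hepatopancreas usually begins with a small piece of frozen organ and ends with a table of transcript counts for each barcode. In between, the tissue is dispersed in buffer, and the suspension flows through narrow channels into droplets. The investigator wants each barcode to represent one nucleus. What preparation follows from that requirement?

Thaw the tissue in cold, detergent-free salt-Tris buffer, disrupt it mechanically for about two minutes, and pass it through 40 µm and then 20 µm strainers.

To see why, note that a nucleus gives a useful profile only if it leaves its cell, survives and is recovered:

Usable nuclei = starting nuclei × fraction released × fraction of those intact × fraction of those recovered.

Tween-20 is normally added to raise the released fraction. In this tissue, however, freezing and thawing have already opened the cells. Detergent therefore adds little release, while acting directly on bare nuclei and potentially destroying most of them. RNase and protease inhibitors cannot be expected to help, since they block enzymes and leave detergent active. Both the Tween and the lysis incubation should go.

What remains is to separate loosened material. Mince for one minute, then pipette for half a minute each with a P1000 and a P200. The two strainers remove coarse and then finer debris that could obstruct the channels.

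This argument does not establish optimal timings, so confirm on a stained pilot that nuclei are free and unbroken.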